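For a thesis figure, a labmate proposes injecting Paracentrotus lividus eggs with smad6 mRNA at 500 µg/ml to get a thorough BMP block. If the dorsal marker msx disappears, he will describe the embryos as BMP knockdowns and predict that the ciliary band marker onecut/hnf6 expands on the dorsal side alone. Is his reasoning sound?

His dose calls for a different prediction. In P. lividus, smad6 mRNA above about 220 µg/ml suppresses Nodal targets as well, spreading onecut/hnf6 across the entire ectoderm. Missing msx won't reveal this, because losing either signal removes it. He should drop below about 180 µg/ml and stain for both msx and chordin, a direct Nodal target, alongside uninjected siblings. The embryos count as BMP knockdowns when msx is gone and chordin is normal. If chordin weakens, he should reduce the dose again or use a morpholino against the BMP receptor Alk3/6.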